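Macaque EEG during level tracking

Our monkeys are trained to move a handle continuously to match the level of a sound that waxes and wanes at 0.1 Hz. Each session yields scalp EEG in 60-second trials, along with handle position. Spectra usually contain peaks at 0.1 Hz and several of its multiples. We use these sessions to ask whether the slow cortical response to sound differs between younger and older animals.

1. Base the age comparison on 0.1 Hz alone. Tracking can add harmonics, so a sum could make different handle habits look like different sensory responses.
2. Record the same sounds with the handle removed, keeping the high-pass cutoff at 0.02 Hz or lower throughout. Accept a harmonic only if it remains, and measure it there. Compare the fundamental too, because this precaution rests on limited human evidence.
3. Remove brief evoked deflections identically in all trials, because their recurrence imitates a slow rhythm. Apply a 0.5-second moving mean to obtain A, then filter A with a 2-second median and a Gaussian (1-second full width at half maximum) to obtain B. Keep the original minus A plus B. Adjust the windows to the animals' transients, staying well under ten seconds.
4. Average log power across trials, and subtract the mean of the 0.083 and 0.117 Hz bins from the 0.1 Hz bin. This corrects for background activity.
5. Confirm positive scores across animals and above-chance phase coherence before comparing ages. Cleaned recordings may contain no reliable fundamental for sound. If so, report that without falling back on harmonics.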